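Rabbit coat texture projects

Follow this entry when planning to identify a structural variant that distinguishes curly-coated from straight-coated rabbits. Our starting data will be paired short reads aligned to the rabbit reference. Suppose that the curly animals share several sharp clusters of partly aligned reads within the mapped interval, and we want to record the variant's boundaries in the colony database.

1. Treat every cluster as undecided. At cattle KIT, one segment missing from the reference can cause genotype-linked clipping at both its true site and a distant, intact one. This is untested in rabbits.
2. Sequence across every site with long reads in both kinds of homozygote. This matters most, because a carrier matching the reference from flank to flank shows that the site is intact.
3. Add any recovered allele to the reference, remap and reinspect each cluster, since misplaced reads now have their true source.
4. Record only the boundaries shown by spanning sequence.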